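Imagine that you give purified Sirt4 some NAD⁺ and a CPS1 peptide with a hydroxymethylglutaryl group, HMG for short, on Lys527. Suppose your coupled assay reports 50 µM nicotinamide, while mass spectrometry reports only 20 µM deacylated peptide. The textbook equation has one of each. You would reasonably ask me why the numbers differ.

A gap of that size, two- to threefold, is what this enzyme and substrate give. The likely reason is that the HMG peptide prompts Sirt4 to hydrolyze NAD⁺ while keeping its own acyl group. That mechanism is unproven, though. The spectrometer could instead be undercounting conversion because substrate and product ionize differently.

We can rule some things out. Put an acetyl group on the same peptide and the readouts agree, so this is neither a general offset between assays nor background NAD⁺ breakdown. That is also why subtracting a peptide-free blank won't close the gap. Nor is HMG a poor substrate, since its apparent catalytic efficiency is roughly a hundred times that of acetyl.

You can get the yield without settling the mechanism. Run both assays under the same conditions, with acetyl as your control. Calibrate the LC-MS with standards of the HMG peptide and its product, and verify that one disappears as fast as the other appears. Then report that calibrated product as your deacylation.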